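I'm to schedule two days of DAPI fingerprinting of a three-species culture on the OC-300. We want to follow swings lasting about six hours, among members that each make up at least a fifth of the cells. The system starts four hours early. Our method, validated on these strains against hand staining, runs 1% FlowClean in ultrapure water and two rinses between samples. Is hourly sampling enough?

Unsteady counts at startup would be the usual concern, but the early start allows for them.

Cells will be incubating where cleaner has just been, and no schedule would help if the wash itself created apparent swings. FlowClean can do that, probably through residue, but it takes a strong solution, neat or 10%. Ours is 1% with two rinses, which preserves fingerprints, and the validation covers our organisms.

The remaining 1–4% carryover is too small to hide large swings in such abundant members. Hourly sampling gives six points per swing, so I'll book that and keep the 1% wash as it stands.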